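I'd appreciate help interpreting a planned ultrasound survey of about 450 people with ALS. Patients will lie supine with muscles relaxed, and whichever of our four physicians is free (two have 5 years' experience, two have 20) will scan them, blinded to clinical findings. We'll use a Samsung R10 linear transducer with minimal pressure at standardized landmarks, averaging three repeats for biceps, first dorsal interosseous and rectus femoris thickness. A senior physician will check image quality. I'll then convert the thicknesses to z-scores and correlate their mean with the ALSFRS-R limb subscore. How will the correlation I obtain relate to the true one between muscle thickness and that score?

The probe does more than image the muscle: it also compresses it, and its tilt determines the plane you measure. Generous gel and minimal pressure limit this, but each physician will retain small habits of pressure and placement. Averaging three repeats reduces momentary error without removing those habits, and neither pooled z-scoring nor an image quality check removes them. Because whoever is free does the scan, blinded, these offsets should be essentially unrelated to disability. They will add noise and weaken the correlation.

How much depends on their size relative to differences between patients. As a rough estimate, operator differences might be a millimetre or two in the larger muscles, against a patient spread of several millimetres. If the reliability of your composite is 0.8 to 0.9, the correlation is multiplied by about 0.89 to 0.95. Halving it would require error variance three times the true variance, which is implausible here.

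Wasted muscle also becomes brighter, with less distinct borders, and may compress differently. That could make error depend on severity, but it would have to rival the substantial thickness loss in ALS to distort the overall relationship. With your standardized technique, that is unlikely.

Expect a correlation in the right direction and modestly weaker than the true one, by roughly 5 to 10%, so a true 0.60 might appear as 0.54 to 0.57. Having 450 patients improves precision but does not remove that attenuation. Record who scans each patient so you can adjust for operator, and have a subset rescanned by a second physician if you want to quantify the shortfall.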